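An NMR spectroscopist mapping how a sugar binds a protein tends to assume that parts giving no saturation-transfer signal make no contact. However, a central contact can vanish because its spectral lines broaden, probably through exchange between bound and free states. The map favours whatever stays sharp.

Electron microscopists can be similarly misled when they estimate how many motor proteins coat a microtubule from the diffraction of their repeating pattern. Floppy motors blur the repeat, so a well-covered filament scores as poorly occupied.

The physics differs, but each method reports binding only when a second property comes with it. Our facility asks users to keep that in mind for requests like this one.

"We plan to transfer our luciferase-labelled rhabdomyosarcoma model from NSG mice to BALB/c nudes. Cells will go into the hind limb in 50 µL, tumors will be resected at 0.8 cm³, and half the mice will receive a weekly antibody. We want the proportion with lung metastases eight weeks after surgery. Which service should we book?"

On our imager, the second property is lesion size. A tiny metastasis is as real as a floppy motor, and as easily overlooked. If your new host keeps deposits small, imaging will understate spread and could conceal the antibody's benefit.

This can happen with Ewing sarcoma, where cells that give luminescent lungs in athymic nudes may give none in BALB/c nudes, although roughly 60% have metastases. Results are inconsistent across laboratories, and for your tumor it is only a suspicion.

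Book both imaging and histology for about ten untreated mice, ideally beside an NSG group resected at the same volume. We will section every lung at even intervals and calculate the share of histology-positive lungs that emit detectable light. Unless that pilot validates imaging, book histology as your primary endpoint and base your animal numbers on its incidence.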